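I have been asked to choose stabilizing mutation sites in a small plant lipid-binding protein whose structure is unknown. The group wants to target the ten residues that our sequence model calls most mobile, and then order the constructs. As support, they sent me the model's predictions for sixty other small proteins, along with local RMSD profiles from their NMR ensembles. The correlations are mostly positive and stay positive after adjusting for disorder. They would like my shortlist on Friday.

Those profiles mix loops with helices and strands, so merely recognizing loops would earn positive correlations, even after adjusting for disorder. My shortlist could just be ten arbitrary loop residues.

Before choosing, I will run PSIPRED on the sixty sequences and score coil 3, strand 2 and helix 1. For each protein, I will subtract this rule's Spearman correlation with RMSD from the model's, averaging tied ranks. Unless the median difference is positive and a Wilcoxon signed-rank test supports it, I cannot claim that the model picks sites better than the rule.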